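A hasty reader would conclude that a fertile male fly, whose actin cones travel normally along its sperm bundles, separates its sperm properly. Yet cones can travel without wrapping each sperm in membrane, and the successful bundles maintain fertility. Electron microscopy can reveal many failures.

Flight muscle nerves in ageing mutant flies invite a similar error. Their branches stay long, or even grow, while their synapses decay. The usual stain shows nerve membrane regardless of its condition, so the synaptic proteins must be examined.

In both cases, the visible sign needs less to go right than the function does, and so it overstates health.

**Exercise**

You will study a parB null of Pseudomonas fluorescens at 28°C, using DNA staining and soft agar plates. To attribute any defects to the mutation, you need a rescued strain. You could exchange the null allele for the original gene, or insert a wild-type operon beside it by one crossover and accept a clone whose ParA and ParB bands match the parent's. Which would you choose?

**Solution**

The bands correspond to the moving cones and the long branches, while chromosome segregation corresponds to wrapped sperm and intact synapses. Accepting a clone on its bands could therefore overstate rescue, and its lingering defects might be blamed on another gene.

Analogy cannot tell us whether this actually happens. It does in P. aeruginosa, where an integrant with normal-looking levels of both proteins can keep its segregation and motility defects, although restoring the native locus removes them. That finding is unexplained and rests on one allele, so in P. fluorescens it needs checking.

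Choose the exchange. Counterselect with sacB, and verify by PCR and sequencing that only the wild-type locus remains. Keep the intermediate integrant, and check it beside parent, mutant and revertant in one medium and growth phase. Score swimming and swarming separately, and examine at least 5,000 cells to support full rescue.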